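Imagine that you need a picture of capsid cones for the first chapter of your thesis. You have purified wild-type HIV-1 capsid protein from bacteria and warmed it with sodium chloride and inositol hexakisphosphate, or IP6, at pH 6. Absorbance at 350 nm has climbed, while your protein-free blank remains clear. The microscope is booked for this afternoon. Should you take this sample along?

The customary chloride recipe has a weakness, which is that it transfers poorly to HIV-2. That protein stays unassembled even in 3 M NaCl with IP6, yet assembles within minutes in 1 M glutamate. It also calls for pH 7.0 to make cones and tubes, since acid yields mainly spheres. Laboratories disagree somewhat, so test this if you ever switch proteins.

But yours came from HIV-1, which needs no glutamate and makes cones at pH 6. Keep your buffer, stain a grid, and confirm this afternoon that the cloudiness represents ordered particles.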